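Someone counting bacteria on roots would naturally regard whatever rinses off as carryover. Yet aggregating Bacillus strains lose much of their real biofilm in the rinse, so excellent colonizers can give ordinary counts beside strains that do not clump.

Similarly, someone staining biofilms with crystal violet expects ethanol to retrieve the dye evenly. Treated films can hold back more, possibly because they are denser, and an increase vanishes. Each measurement omits a portion whose size depends on the group being measured.

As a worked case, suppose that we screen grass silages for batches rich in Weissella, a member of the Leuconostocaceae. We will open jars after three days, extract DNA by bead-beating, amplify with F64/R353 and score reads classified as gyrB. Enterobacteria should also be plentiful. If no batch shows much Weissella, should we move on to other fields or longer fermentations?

Classification leaves a portion uncounted too, like the rinse water or the stained vial. Among meat Leuconostocaceae, 60–90% of the reads from these primers belong to the paralogue parE, while enterobacteria produce only gyrB. Silage Weissella may behave like its relatives, in which case we would undercount it severalfold and abandon good batches.

Before filling more jars, do the equivalent of extracting the vial again. Classify the existing reads against gyrB and parE from several genomes of each expected species, and see how much of Weissella's total is parE. If there is almost none, this explanation fails. If there is plenty, rescore every species as its gyrB plus parE reads divided by all reads of the two genes. Add the counts directly, without halving, and verify the leading batches by 16S profiling, since this marker can miss genera in unfamiliar communities.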